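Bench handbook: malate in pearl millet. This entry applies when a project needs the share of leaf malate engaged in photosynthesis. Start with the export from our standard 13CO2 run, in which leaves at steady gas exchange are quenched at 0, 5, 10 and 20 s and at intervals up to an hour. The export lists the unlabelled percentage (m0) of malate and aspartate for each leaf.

1. Record 100 minus plateau malate m0 as an upper limit, because even a flat plateau can include slowly labelled, non-photosynthetic malate.
2. Select individual samples from 0–20 s, when slower pools have barely labelled.
3. Regress malate m0 (y) on aspartate m0 (x). Aspartate is nearly all active, so it serves as the clock, assuming active malate keeps pace.
4. Report 100 minus the intercept as the active percentage, since the intercept estimates inactive malate.
5. Compare steps 1 and 4 for every condition. Labs disagree, and the difference may be slight or exceed twofold.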